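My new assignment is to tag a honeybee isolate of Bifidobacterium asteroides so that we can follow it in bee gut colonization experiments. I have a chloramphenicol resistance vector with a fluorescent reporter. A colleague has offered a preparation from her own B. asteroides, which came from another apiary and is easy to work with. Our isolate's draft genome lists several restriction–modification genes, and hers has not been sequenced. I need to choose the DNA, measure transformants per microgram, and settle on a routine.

Her preparation is tempting, but I cannot assume that some methylation is better than none. Her strain may leave our isolate's restriction sites unprotected, and its marks might attract enzymes that cut methylated DNA. That second mechanism is an inference, but plasmid from the same species can transform worse than unmethylated plasmid. I do not know whether it will in bee isolates, so I will check.

I have neither a donor derived from our isolate nor matching methylomes. My default is therefore to verify the vector in a cloning strain, retransform it into dam⁻ dcm⁻ E. coli, and purify it there. An ordinary cloning strain would add its own methylation.

1. I will grow our isolate anaerobically in MRS with cysteine and 0.2 M sucrose, harvesting at an OD600 of 0.3–0.4.
2. After chilling, I will wash twice with cold 10% glycerol and concentrate 75-fold.
3. From that single batch, I will set up 100 µL aliquots in triplicate with 1 µg of unmethylated plasmid, 1 µg of hers, or no DNA. All will sit on ice for 15 minutes.
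4. Each gets a pulse of about 5 ms in a 1 mm cuvette at 1.5 kV, which I may need to tune for this species.
5. Anaerobic recovery in 0.9 mL of broth takes 2.5 hours at 37°C. Selection takes two to three days on 10 µg/mL chloramphenicol, if our isolate is sensitive to that.
6. I will divide each count by the product of micrograms used and fraction plated.

Her strain becomes my donor only if it beats unmethylated DNA in our isolate. If both do badly, I will check the replicon, since no DNA source can rescue an incompatible one. Then I can remove recognition sites or make a matched donor by putting early stop codons in the endonucleases whose sites the vector carries, preserving the methyltransferase and specificity genes.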